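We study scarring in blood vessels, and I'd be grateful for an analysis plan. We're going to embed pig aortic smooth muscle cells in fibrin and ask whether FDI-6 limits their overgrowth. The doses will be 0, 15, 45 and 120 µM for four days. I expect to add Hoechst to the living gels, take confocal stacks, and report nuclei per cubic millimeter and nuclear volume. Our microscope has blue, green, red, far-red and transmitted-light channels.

What catches my eye is FDI-6 paired with a live Hoechst count. In 786-O renal carcinoma cells in 3D gels, three days at 135 µM leaves around half the cells without a visible nucleus, and the remaining nuclei are often small or fragmented. Whether pig smooth muscle responds this way is unsettled. If it does, overlooked cells would make the drug seem better at limiting overgrowth than it is, so check before the main run.

1. Take vehicle and 120 µM gels on day four. Incubate them for 30 minutes with 2 µM calcein-AM to fill live cells and 4 µM ethidium homodimer-1 to mark dead ones. Include 5 µg/mL Hoechst 33342 for the final 8 minutes.

2. Merge the three channels with transmitted light. Inspect about 100 cells per condition at comparable depths, focusing through each so that you catch nuclei in other planes.

3. If treated bodies lack Hoechst while controls stain well, try outlining bodies from calcein without requiring a nucleus. Add those visible only by ethidium or transmitted light, and test the totals against manual counts on coded images. Use no roundness filter, which would reject slender cells, and record clusters you cannot separate as colonies.

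4. Give each DNA piece to the body surrounding it. Report the fractions of cells with undetectable and fragmented nuclei, and state that nuclear volume covers only visible nuclei.

5. Follow up missing nuclei by washing, fixing, permeabilizing and applying a far-red DNA dye. If they appear, adopt that protocol for the dose series. If they stay undetectable while vehicle nuclei stain well, report nuclear loss and assess viability separately.

If the merged images instead show one nucleus in nearly every cell under every treatment, run the study with your original nuclear count.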